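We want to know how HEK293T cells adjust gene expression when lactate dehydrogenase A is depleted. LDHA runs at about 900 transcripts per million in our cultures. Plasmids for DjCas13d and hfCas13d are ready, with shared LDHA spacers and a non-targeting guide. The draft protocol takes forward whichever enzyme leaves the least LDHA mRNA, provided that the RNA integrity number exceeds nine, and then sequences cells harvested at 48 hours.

Each LDHA transcript that Cas13d binds can activate it to cut unrelated RNAs. Bystander damage thus depends on how much target is present and how readily the variant cuts other molecules. At 900 transcripts per million the first factor is large, which leaves the variant as the thing to control.

The draft's criteria cannot identify the cleaner one. DjCas13d can dysregulate hundreds of genes with pristine rRNA, and these changes will pass for metabolic adaptation, because the enzyme is idle in the non-targeting control. Choose hfCas13d, which generally depletes about as well and disturbs far fewer genes. Accept slightly more residual LDHA, and change spacers if too much remains.

The same mechanism supplies a check, which matters because findings differ among labs. An untargeted GFP is also a bystander. Co-express it and, at 24 to 48 hours, compute GFP with the LDHA guide divided by GFP with the control guide. Values consistently below one suggest collateral activity, although one does not guarantee its absence. Then sequence both hfCas13d groups and verify important responses by CRISPR interference.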